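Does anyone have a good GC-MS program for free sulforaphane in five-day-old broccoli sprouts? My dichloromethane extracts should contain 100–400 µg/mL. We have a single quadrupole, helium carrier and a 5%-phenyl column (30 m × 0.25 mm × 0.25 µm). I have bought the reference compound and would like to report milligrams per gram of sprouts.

The usual advice is to cool the injector and keep a normal ramp, but that leaves this heat-sensitive compound in an increasingly hot column for minutes. It can decompose there to 3-butenyl isothiocyanate.

Use this program, at a flow of 1.5 mL/min:

- Start with 1 minute at 60 °C.
- Go up at 10 °C/min to **150 °C and hold for 14 minutes**, extending the hold if sulforaphane is still eluting.
- Finish at 20 °C/min to 280 °C and hold for 10 minutes.

Set the injector to 225 °C, split 20:1. Expect under 1% breakdown there, whereas splitless injection loses about a fifth. The transfer line is fine at 280 °C.

Before running sprouts, scan your reference compound and examine all of the m/z 113 trace. A broad swell in front of sulforaphane with the product's spectrum means the elution temperature must come down. Integrating just the product's sharp early peak overlooks that loss. Do make this check, as the settings rest on standards and a single instrument. Then build an internal standard curve spanning your range.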